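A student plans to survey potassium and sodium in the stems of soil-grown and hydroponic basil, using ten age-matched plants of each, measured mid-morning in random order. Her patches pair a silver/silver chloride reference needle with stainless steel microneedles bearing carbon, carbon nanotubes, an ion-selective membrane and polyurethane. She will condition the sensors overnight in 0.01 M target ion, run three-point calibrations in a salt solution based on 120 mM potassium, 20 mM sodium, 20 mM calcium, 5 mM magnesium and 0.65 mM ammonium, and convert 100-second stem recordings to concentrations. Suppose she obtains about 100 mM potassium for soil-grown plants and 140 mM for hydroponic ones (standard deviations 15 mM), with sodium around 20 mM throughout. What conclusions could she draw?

She could conclude that stem sap potassium is about 40% higher in her hydroponic basil than in her soil-grown basil, with no evident difference in sodium.

With ten plants per group and standard deviations of 15 mM, the 40 mM difference has a standard error of about 6.7 mM. This gives t of about 6 and a 95% confidence interval of roughly 26 to 54 mM. Matching age and time of day limits biological confounding, random order spreads sensor drift across both groups, and the mixed-salt calibration approximates the ionic strength and competing ions of sap.

The difference corresponds to only about 9 mV, so could the reference needle be responsible? Exposed silver/silver chloride responds to chloride, which might differ between growing systems. However, a reference shift would multiply the apparent potassium and sodium concentrations by the same factor. An offset that turned 100 mM potassium into 140 mM would also turn 20 mM sodium into about 28 mM. Her sodium stays near 20 mM, so this explanation would require a coincidental, matching fall in true sodium and is unlikely.

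The values describe the fluid around the needles at mid-morning. Greater potassium availability in the nutrient solution is a plausible cause, although the survey compares the two growing regimes as a whole. Under these conditions, potassium exceeds sodium about fivefold in soil-grown stems and sevenfold in hydroponic ones.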